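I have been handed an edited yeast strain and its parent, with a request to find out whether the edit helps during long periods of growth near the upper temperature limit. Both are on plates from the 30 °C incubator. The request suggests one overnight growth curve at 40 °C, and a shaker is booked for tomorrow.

What would tomorrow's curve tell me? These cells were built at 30 °C, and an advantage in the heat can take a couple of days to surface. A tie would settle nothing.

Inherited enzymes and lipids might be responsible, though that is unproven. Their share falls to about 1/2^n after n doublings, so leaving a saturated flask for longer would hardly help. I need repeated regrowth, which means booking the shaker for a week.

I'll preculture five colonies of each strain and keep all ten lineages apart. Each goes into 20 mL of YPD at OD600 0.1, at 200 rpm and within 0.5 °C of 40 °C. At the same hour daily, I'll measure density and reseed fresh medium to 0.1. The millilitres to carry over are 2 divided by the reading.

I'll commit to seven passages, however dull the first two look, and keep going if either strain's plot hasn't flattened. I'm deciding now to average each lineage's last three readings and compare those averages by a two-sided Welch's t-test.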